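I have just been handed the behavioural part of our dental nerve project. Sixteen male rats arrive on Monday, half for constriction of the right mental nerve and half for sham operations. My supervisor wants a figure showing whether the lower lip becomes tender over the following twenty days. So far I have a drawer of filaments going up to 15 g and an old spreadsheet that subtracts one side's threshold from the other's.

My first problem is reaching the lip without the rat inspecting the filament. I'll book 12 days to teach rearing and uninterrupted biscuit eating from my fingers. Snatching ends the treat, since I could mistake it for withdrawal.

But eating rats have thresholds of roughly 16–32 g, so my drawer would mostly give me ceiling values. I need 1.6, 2, 4, 8, 15, 26, 33 and 40 g. That range comes from just one laboratory, and my three baselines will show whether it fits.

I'll seek approval for overnight fasting and keep it identical throughout. From 8 g, I'll go lighter after a flinch and heavier otherwise, treating slow sniffing as negative. Six responses around threshold give 10^(X + 0.20k) grams, using the last log10 force and Dixon's k.

The spreadsheet has to change. If the left threshold doubles while the right stays put, as can happen, subtraction would show tenderness that isn't there. I'll plot each side against its own baseline, alongside shams, and accept that there may be no hypersensitivity.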